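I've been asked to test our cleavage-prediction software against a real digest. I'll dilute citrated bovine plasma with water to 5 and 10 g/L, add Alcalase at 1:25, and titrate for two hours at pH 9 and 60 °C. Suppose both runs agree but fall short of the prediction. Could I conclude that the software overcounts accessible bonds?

The model contains only protein, whereas my vessel gets everything that came with it. Such passengers can slow an enzyme unnoticed. In nanopore library preparation, adding more DNA extract reportedly can worsen the library, because an inhibitory elution buffer comes along too.

My passengers are plasma's small solutes, so I'd read low and might reject a sound model. Agreement wouldn't clear them. Both loadings run about a third low, perhaps because contaminant per unit of enzyme never changes.

So even 5 g/L won't show what these proteins can reach. I'll first dialyse cold, at a 14 kDa cutoff, changing the distilled water until it holds near 1 µS/cm. Then I'll reassay protein, dose from that value, and judge the software against those digests, which should reach about 19% hydrolysis.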